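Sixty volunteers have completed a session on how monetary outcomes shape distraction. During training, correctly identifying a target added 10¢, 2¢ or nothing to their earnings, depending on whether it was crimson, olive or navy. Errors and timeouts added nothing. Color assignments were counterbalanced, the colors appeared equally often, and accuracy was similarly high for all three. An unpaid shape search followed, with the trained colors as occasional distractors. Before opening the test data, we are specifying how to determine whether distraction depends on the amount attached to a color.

The standard analysis applies. Payoffs need redesigning when a supposedly punished color costs more to miss than to find, because attending to it is then reinforced. Here no color carries a loss. Expected payoff if correct minus expected payoff if missed is +10¢, +2¢ or zero, exactly as intended, and withholding never pays. We will therefore compare mean correct response times across distractor conditions with a repeated-measures ANOVA. Planned contrasts will test the 10¢ color against the 2¢ color, and each against the unpaid former target.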